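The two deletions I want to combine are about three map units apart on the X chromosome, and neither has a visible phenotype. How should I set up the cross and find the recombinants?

Make the trans-heterozygote, let it self, and use PCR to find animals homozygous for one deletion that also carry the other. I'm assuming C. elegans, with deletions a and b.

1. Cross N2 males to a/a hermaphrodites. All sons carry a on their single X.
2. Mate about ten of these males with three b/b L4 hermaphrodites.
3. Single about eight F1 L4s from plates with plenty of males. After they lay, genotype for a to exclude self progeny.
4. Single about 200 F2s, let them lay, then lyse and genotype for a. About 50 will be a/a.
5. Test those lysates for b. Any positive must carry a recombinant chromosome. Expect about 6%, or three animals, giving a 95% chance of at least one.
6. Single 16 progeny from a positive. A quarter should be double homozygotes. Confirm both loci in the next generation and freeze.

Use three-primer PCRs that distinguish wild-type and deletion alleles, with a heterozygous control. A missed wild-type band makes an ordinary trans-heterozygote look like your recombinant, so confirm candidates with a separate reaction using a primer inside the deletion.

If you get none, screen the remaining lysates for b/b animals carrying a, which doubles your chances without more picking. If the double never becomes homozygous, look for dead eggs or arrested larvae and maintain it over a balancer.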